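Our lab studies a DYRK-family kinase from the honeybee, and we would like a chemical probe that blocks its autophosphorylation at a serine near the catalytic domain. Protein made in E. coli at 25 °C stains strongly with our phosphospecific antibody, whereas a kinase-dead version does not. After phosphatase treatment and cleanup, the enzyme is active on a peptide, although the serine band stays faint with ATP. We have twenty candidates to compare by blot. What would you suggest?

Normally you would strip the kinase and measure rephosphorylation, but your mature enzyme gives no rise to inhibit. Its serine may be modified only during folding, like DYRK1A Ser97.

For DYRK1A, the solution is to express the activation-loop phosphomimetic Y319E or Y319D at 6 °C. Cold postpones serine phosphorylation, and the mutation replaces an apparently necessary tyrosine phosphorylation. Cold-expressed wild type stays unresponsive, while acidic Tyr321 mutants aggregate. The evidence covers only DYRK1A, so test whether it transfers:

1. Align the activation loops and substitute aspartate and glutamate separately at each candidate tyrosine, starting with the Tyr319 counterpart.
2. Express these and wild type from a cold-shock vector at several temperatures, including 6 °C for 24 hours with 1 mM IPTG.
3. Purify cold without phosphatase, then blot after two hours at 37 °C with and without 100 µM ATP.
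4. Keep soluble variants that start low and gain signal.

Rank compounds by fitting dose curves to (compound − no-ATP)/(vehicle − no-ATP). Confirm hits on wild type by adding them before cell-free translation.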